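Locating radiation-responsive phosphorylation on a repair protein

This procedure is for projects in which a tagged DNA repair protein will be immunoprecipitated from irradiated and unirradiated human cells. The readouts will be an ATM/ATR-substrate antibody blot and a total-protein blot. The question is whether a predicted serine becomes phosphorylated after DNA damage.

Most people would first mutate that serine and reject it if the band stayed. However, other recognized sites can conceal the loss of a real one. This is established for Akt-substrate and PKA-substrate antibodies on SIK2 overexpressed in mouse hepatocytes, where three or four substitutions are needed. For your protein and antibody, check as follows.

1. Express wild type and the alanine mutant near endogenous levels, because excess protein may allow minor sites to maintain the band.
2. Blot both with and without irradiation, so that basal signal can be separated from the response.
3. Divide each phospho-signal by total recovered protein to correct for uneven pulldowns, then subtract the unirradiated value.
4. If the mutant's difference is at background, record the serine as necessary for the signal and stop here.
5. If induction remains, keep the serine listed, since it may still be phosphorylated. Find additional responsive sites by mass spectrometry and confirm them on endogenous protein with validated site-specific antibodies.
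6. Run combined mutants beside wild type and the singles, and choose a set that abolishes induction.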